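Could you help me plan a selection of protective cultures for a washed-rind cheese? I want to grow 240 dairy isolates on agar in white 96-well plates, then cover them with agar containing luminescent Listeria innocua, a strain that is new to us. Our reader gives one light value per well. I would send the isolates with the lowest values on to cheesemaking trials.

The customary approach is to pour an overlay and keep the darkest wells, but it can throw away an excellent inhibitor. Some potent producers leave a ring of living, glowing reporter at the edge of the agar, and the instrument counts that ring with everything else.

With a Staphylococcus aureus reporter, adding the cells in broth gives substantially fewer mistaken calls. With Escherichia coli Xen14, the two formats are about equally accurate. You therefore need to establish which suits your Listeria before committing the collection.

1. Assemble strains known to inhibit it, including one that makes a hydrophobic antimicrobial, and a vigorous strain that makes no inhibitor. Allow wells for Listeria alone and for blanks with no Listeria.
2. Grow two matching sets on agar. Start from seven days at 30°C, adjusting if your dairy strains require it.
3. Give one set your planned overlay. Give the other 100 µL per well of Listeria at 5 × 10^5 CFU/mL in a broth that supports its growth.
4. Take readings and images after 24 and 48 hours, and inspect the edges for rings. Waiting for the second day can reveal more inhibitors, but it can also narrow the gap between controls.
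5. Choose broth if the known inhibitors fall to background in it while the inactive strain stays clearly bright. Otherwise, hold the collection until you have conditions that separate them.
6. Run all 240 isolates in triplicate. Define a hit as light at or below the average blank plus four blank standard deviations. Simply taking the lowest values is unsafe, as a neighboring culture can dim a reporter without making any antimicrobial.
7. Test the hits for clear zones on a Listeria lawn, leaving room in your schedule for many to drop out.

Set up the paired control plates first, and reserve the cheese vats for isolates that both extinguish the light and clear the lawn.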